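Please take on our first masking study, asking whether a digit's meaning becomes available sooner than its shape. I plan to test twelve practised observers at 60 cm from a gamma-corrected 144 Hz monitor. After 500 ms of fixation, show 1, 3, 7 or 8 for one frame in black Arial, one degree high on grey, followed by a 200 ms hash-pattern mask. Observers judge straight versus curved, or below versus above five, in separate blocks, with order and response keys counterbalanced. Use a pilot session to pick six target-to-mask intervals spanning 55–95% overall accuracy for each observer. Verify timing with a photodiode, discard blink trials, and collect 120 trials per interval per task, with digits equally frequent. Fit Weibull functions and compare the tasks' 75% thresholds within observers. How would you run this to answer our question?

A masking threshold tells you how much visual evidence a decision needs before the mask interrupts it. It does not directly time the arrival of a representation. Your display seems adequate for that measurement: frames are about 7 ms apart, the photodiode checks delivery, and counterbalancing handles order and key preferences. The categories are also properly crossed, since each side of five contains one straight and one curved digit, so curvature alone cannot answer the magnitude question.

Does the mask hide all four digits equally, though? They differ in ink and in resemblance to its strokes, so it may well not. If the hardest two share a response, seeing nothing becomes a clue in that task. Suppose 1 and 7 are seen on 20% of trials, and 3 and 8 on 60%. An observer who answers straight whenever nothing appears scores 80% on shape but only 70% on magnitude, where the hidden digits need opposite answers. Shape would seem faster even if every seen digit delivered both properties at once.

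None of your controls would expose this. The photodiode verifies the display, which says nothing about what is seen. The guess follows the category, so swapping keys or block order leaves it intact. Equal frequencies do not make unseen trials equally divided among digits, and calibrating overall accuracy averages away the very difference that matters.

I would first run a present/absent pilot with this mask and 50% blanks, computing each observer's d′ for each digit at intervals between floor and ceiling. Adjust individual contrasts and retest until detection is similar, then keep those settings in both tasks. Run the rest as planned, and report any remaining threshold gap as a difference in required viewing time.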